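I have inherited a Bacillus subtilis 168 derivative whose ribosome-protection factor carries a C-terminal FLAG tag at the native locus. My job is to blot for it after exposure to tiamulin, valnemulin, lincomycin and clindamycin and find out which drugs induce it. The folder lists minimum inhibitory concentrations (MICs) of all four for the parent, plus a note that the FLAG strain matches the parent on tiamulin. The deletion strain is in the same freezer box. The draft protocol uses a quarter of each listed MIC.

That note only settles tiamulin. A tag can spare resistance to one drug and cut resistance to a close analogue eightfold. If that happens with valnemulin, the draft dose is twice my strain's MIC, and I could mistake stalled cells for a lack of induction. Nobody can tell me how often this happens, so I need to measure it.

I'll test parent, FLAG and deletion strains together on all four drugs, in twofold steps from the deletion's MIC to twice the parent's. For each drug I'll report loss (parent MIC/FLAG MIC) and retained protection (FLAG MIC/deletion MIC), believing a single step only if it repeats.

Some loss is acceptable, since I only want to follow expression. If the strain approaches the deletion on any drug, I'll redesign the tag.

Then I'll set dose series from the FLAG strain's own MICs, reaching down to 1% or below, and pair each blot with a growth curve. Any later mutants get compared with the FLAG strain. Before claiming that the dose response is native, I'll check transcripts in the parent.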